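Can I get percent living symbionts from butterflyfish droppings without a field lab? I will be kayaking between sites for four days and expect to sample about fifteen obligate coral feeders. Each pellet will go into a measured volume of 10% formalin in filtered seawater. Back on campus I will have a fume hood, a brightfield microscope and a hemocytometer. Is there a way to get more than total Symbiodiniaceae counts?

Stain the fixed samples with 0.16% trypan blue for five minutes. People tend to skip this on the grounds that everything in formalin is dead, but these symbionts still sort by their state going in. Golden-brown means alive at fixation, and blue means dead before it.

Before leaving, fix some healthy and some heat-killed symbionts, and take them along so they experience the same storage. Stain them with your pellets.

To prepare a pellet, homogenize it in the hood for about five seconds and run it through 120 µm, then 20 µm mesh. The filtrate is what you stain. Do eight chamber counts with the 20× objective, picking out round cells of about 6–12 µm with visible organelles and a clear pyrenoid or accumulation body. Zoom in to confirm them.

Your percentage is 100 × brown/(brown + blue), with one value per fish. It won't tell you whether the cells would grow, which needs fresh material, or what share survived digestion. Report it as the estimated percentage of recognizable symbionts alive when you preserved them.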